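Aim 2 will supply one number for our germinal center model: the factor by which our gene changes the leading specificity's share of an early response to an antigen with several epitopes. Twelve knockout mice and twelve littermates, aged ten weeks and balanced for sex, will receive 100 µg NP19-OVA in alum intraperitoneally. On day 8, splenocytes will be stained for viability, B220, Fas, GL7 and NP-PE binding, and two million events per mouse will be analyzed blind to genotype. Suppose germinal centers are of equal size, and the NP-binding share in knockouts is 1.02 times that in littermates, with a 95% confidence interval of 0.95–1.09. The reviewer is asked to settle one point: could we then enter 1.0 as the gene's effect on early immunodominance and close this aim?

Your interval is tight, and littermates, blinding and equal germinal center sizes leave little reason to doubt the measurement. Alum shapes the response, but does so in both groups. PE has its own binding B cells, though these should be rare in germinal centers of mice never immunized with it. Day 8 suits an early response. So I'd accept that the NP share barely changes with this immunogen.

What was NP competing against, though? Coupling it adds an epitope, but also modifies the carrier's lysines. Ovalbumin has about twenty, so a loading of nineteen implies that most are occupied, potentially masking or distorting the native epitopes meant to be its rivals. It also gives NP-specific cells a highly multivalent target, while each surviving ovalbumin epitope appears once per molecule. T cell help can persist, so germinal centers could look normal while responding to what is effectively one epitope.

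That matters because a gene that alters competition would then have little to shift. Purely as an illustration, if NP held 90% of the antigen-specific response, doubling its odds against its rivals would raise it to about 95%. That ratio of 1.05 sits inside your interval. Could the NP-negative cells reassure you that rivals were present? Not with this panel, since they might be ovalbumin-specific, too weakly NP-binding to stain, or responding to something else.

So no, I wouldn't enter 1.0 or close the aim. The gene may truly have no effect, but I'm confident this design wouldn't establish that for an antigen with several competing epitopes. Run the comparison with a lightly substituted conjugate, around two to four NP per ovalbumin, and add a labeled ovalbumin probe to confirm a substantial competing response in littermates. Take the model's factor from that experiment.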